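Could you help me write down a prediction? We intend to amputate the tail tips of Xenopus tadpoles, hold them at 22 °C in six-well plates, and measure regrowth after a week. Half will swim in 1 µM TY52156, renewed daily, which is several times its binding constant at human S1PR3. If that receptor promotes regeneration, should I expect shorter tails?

Both your target and your dose are borrowed from a human protein, and you're applying them to an intact frog. Neither need survive the move. Receptors change over evolution, and a concentration in the bath may say little about the concentration in tissue.

So your tails could regrow normally even if the receptor matters, or come out short because a different one is blocked. You would reject a good hypothesis in the first case and claim false support in the second.

For frogs this is only a suspicion, but in zebrafish embryos TY52156 behaves as an S1pr1 blocker, at a working concentration of 100 µM. Likewise, 50 µM VPC23019 seems to inhibit four subtypes, and 50 µM JTE013 doesn't counter its nominal target, S1pr2. Divergence and uptake are plausible explanations, though untested.

Before predicting anything, inject early Xenopus embryos with mRNA for each frog S1P receptor separately, and find amounts that give a reproducible phenotype. Treat each group with vehicle or a dose series, reaching 100 µM if tolerated. A suitable drug and dose should reduce the affected fraction only among embryos given s1pr3. Take that treatment into the tail experiment, and confirm any effect with a knockout.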